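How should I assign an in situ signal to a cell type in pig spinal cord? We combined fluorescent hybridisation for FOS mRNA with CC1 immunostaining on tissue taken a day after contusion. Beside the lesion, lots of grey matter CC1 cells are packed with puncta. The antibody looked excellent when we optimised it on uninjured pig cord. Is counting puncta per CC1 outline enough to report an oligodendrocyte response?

Injury can change which cells CC1 labels. In mice, grey matter neurons close to a contusion can stain with it by 24 hours, even while it behaves properly in injured white matter and sham grey matter. Your optimisation on healthy cord could not have detected that, and neurons readily induce FOS, so those outlines may enclose neuronal transcripts.

The mouse evidence is slight, and I would treat pigs as an open question. You can settle it for your tissue by adding NeuN and comparing its cell-by-cell overlap with CC1 in injured and control cords at equivalent levels. Be wary of large cells with big, pale nuclei even when NeuN is absent, since it can fade after trauma.

Above all, make a SOX10-positive nucleus a condition for calling any grey matter CC1 outline an oligodendrocyte. Summarise puncta per pig for those cells and for neurons separately, then ask whether the oligodendrocyte response persists.

If further staining is impossible, confine your oligodendrocyte conclusions to white matter. Describe the grey matter cells as unassigned and potentially neuronal.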